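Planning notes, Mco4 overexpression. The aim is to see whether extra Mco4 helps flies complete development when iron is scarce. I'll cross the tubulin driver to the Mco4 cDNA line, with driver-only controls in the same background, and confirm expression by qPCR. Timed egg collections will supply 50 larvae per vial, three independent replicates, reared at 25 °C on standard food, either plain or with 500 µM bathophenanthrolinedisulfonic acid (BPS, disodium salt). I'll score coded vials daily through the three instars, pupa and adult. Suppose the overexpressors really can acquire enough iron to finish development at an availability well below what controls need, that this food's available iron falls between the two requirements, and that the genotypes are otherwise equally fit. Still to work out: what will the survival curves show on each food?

Let's put the chelator beside the iron. A yeast-based food might contain roughly 50–150 µM iron. Three BPS molecules bind one ferrous ion, so 500 µM can hold about 170 µM. That is enough to cut availability severely, and we are supposing that what remains accessible lies between the two genotypes' requirements. Could the larvae use up the chelator or the remaining supply? Fifty larvae amount to roughly 0.1 g of tissue in several grams of food, so they should change neither very much.

Next we should ask whether BPS could kill for another reason. Its two sulfonate groups largely keep it out of cells, and the salt adds only 1 mM sodium, which is trivial. It can bind other metals, but to erase our difference, such effects would have to kill most overexpressors despite their having enough iron. That is unlikely at a dose only modestly above the food's iron-binding requirement. Restoring survival with excess iron, perhaps 0.5–1 mM, would be a useful supporting check.

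Then there is timing. Larvae start with maternal iron, so we shouldn't expect immediate deaths. However, they grow a few hundredfold, and that store cannot carry them through development. Starved controls may linger as small larvae, so we need to keep scoring well beyond the usual ten days to distinguish delay from death.

On plain food, we expect overlapping curves with high survival, pupation at about five days and adults at about ten. On BPS, the curves should begin together and then separate as the controls slow down and die during larval growth or pupation, leaving few or no adults. The overexpressors should stay much higher and reach adulthood, possibly somewhat late. We can't predict the exact stage at which controls fail, but the advantage should appear specifically on BPS food.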